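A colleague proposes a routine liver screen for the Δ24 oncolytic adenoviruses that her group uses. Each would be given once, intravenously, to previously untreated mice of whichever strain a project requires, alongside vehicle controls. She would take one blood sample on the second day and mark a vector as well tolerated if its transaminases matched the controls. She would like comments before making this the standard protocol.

The controls are appropriate, but the timing could let a toxic vector through. In BALB/c mice meeting the virus for the first time, Δ24 Ad5-RGD, Ad5/3 and Ad5/35 elevate ALT at 12 hours, probably with a contribution from capsid-induced Kupffer cell death. By the second day, the elevation can have disappeared.

Her existing sample should stay. Certain other vectors damage C57BL/6 or NSG livers at 48–72 hours, and in NSG mice transaminases can reach a couple of hundred times normal. Since laboratories report differing late outcomes, each new combination of vector, dose and strain needs its own small initial cohort with preset humane endpoints.

She should compare ALT and AST with vehicle at about 12 hours as well as at 48, and monitor the animals through 72 hours. A late elevation should trigger either dose reduction or histology with closer observation. She should also keep using unexposed animals, because a second Ad5-RGD dose produces no 12-hour transaminase rise.

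I recommend approving the protocol once it requires both samples from every group.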